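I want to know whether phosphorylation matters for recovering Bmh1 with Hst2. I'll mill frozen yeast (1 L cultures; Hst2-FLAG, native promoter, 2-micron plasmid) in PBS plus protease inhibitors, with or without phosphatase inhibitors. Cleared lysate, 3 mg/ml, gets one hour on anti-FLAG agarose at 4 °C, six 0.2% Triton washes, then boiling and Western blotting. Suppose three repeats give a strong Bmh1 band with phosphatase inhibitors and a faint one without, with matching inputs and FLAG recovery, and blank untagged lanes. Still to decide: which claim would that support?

Matching inputs mean that the faint band is not due to less Bmh1 in the lysate, and matching FLAG recovery means that it is not due to less bait. Blank untagged lanes show that Bmh1 comes down through Hst2-FLAG. The variable left is whether the lysate's own phosphatases were free to act, and they can remove exposed phosphates during clearing and an hour's binding, even at 4 °C. Bmh1 is a 14-3-3 protein, a family that binds phosphoserine and phosphothreonine motifs, so losing it under those conditions makes mechanistic sense. A faint remaining band fits incomplete dephosphorylation.

Could the 2-micron plasmid mislead here? It raises Hst2 above its normal level, which may increase the amount of complex recovered. However, both conditions have the same excess bait, so it cannot explain a difference that depends on what was added to the lysis buffer.

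The inhibitors protect phosphates throughout the lysate, so the comparison addresses whether phosphorylation matters without locating the site. A site on Hst2 is the natural candidate, and assigning it would be a separate experiment with site mutants.

The result would support the claim that Bmh1 co-immunoprecipitates with Hst2 in a phosphorylation-dependent manner, with efficient recovery requiring that phosphorylation be preserved in the extract.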